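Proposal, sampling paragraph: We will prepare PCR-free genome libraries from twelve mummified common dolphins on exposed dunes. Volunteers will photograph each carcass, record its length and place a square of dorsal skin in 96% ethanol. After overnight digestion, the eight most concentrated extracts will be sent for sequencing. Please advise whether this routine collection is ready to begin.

Review: The whole project rests on the most exposed layer of each animal, ranked by how much it yields. Surfaces generally weather faster than what they cover, and a broken molecule weighs as much as a whole one.

Your dorsal skin has probably taken the worst of the sun, and concentration says almost nothing about its integrity. You could select eight badly fragmented extracts and have no alternative in storage.

Please revise before starting. In mummified dolphins, frozen muscle can give more intact DNA than either skin or muscle kept in ethanol, although skin gives more and purer DNA. Have volunteers also cut deep muscle from below and behind the dorsal fin, bag it without ethanol and freeze it at −20 °C. Yields can be low, so request enough for several extractions. Since not every laboratory finds this advantage, measure integrity in both tissues by electrophoresis before selecting your eight.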